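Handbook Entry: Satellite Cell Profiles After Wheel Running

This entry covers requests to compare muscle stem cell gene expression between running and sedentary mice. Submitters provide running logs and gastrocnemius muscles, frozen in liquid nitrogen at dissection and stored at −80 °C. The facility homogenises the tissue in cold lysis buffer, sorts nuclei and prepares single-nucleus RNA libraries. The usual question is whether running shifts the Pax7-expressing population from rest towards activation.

Use the standard nuclear preparation. Isolation alters satellite cells when living muscle is digested warm, which activates p38 and JNK and warrants inhibitors and a brief digest. These muscles are frozen at dissection and lysed cold, so that response has no opportunity to develop. No kinase inhibitors are needed.

1. Hold samples on dry ice until lysis, because thawing degrades RNA.
2. Process runners and controls together, so that batch differences do not imitate an exercise effect.
3. Chop and Dounce each muscle in ice-cold lysis buffer with RNase inhibitor, which frees nuclei while protecting transcripts.
4. Filter and wash at 4 °C to remove myofibril debris that could block the instrument.
5. Sort single nuclei using a DNA dye, inspect their integrity and load them promptly, since damaged nuclei leak RNA.
6. Collect generously, because satellite cells contribute only a few percent of muscle nuclei.
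7. Compare the Pax7-expressing cluster between groups, treating animals as the replicates. Consistent activation in runners can be read as having been present in the muscle at dissection.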